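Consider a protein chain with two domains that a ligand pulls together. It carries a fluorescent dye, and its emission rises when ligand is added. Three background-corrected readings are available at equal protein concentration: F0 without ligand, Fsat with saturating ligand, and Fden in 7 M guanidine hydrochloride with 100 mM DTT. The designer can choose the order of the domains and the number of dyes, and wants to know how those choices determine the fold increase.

Take Fden as approximately the unquenched brightness. If contacts in the unbound protein remove a fraction q of it, then F0 = Fden(1 − q). If binding releases a fraction r of that loss, then Fsat = F0 + rqFden. Rearranging gives

r = (Fsat − F0)/(Fden − F0), and Fsat/F0 = 1 + r(C − 1),

where C = Fden/F0 is the ceiling. The response reaches that ceiling only with complete release, and real responses are usually far smaller.

First, C must exceed one. Tryptophan quenches by contact, so put the domain richer in accessible tryptophans directly after an N-terminal dye and a short flexible spacer.

Second, added quenching must be releasable. A linker dye that quenches its neighbour in both states raises C but lowers r, and can reduce the response. Therefore start with one dye, despite the success of two in some antibody sensors. Two may still help where binding separates them.

If C is near one, change the dye or its position. If C is high and r is small, work on release. The mechanisms are inferred from limited evidence, so measure both quantities for each layout.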